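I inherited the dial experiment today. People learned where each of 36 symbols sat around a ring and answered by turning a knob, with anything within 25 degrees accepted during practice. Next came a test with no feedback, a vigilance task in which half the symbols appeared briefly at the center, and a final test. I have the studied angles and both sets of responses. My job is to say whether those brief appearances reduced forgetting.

With that tolerance, people will have kept their own slightly wrong angles, and those are presumably what the symbols revived. Someone moving from 15 degrees clockwise of target to 15 counterclockwise has shifted 30, yet subtracting absolute errors gives me zero.

I'll therefore score the shortest arc between each symbol's two responses and test uncued minus cued means across people. First I'll check, ignoring condition, that this arc averages below final error for most people, reverting to error otherwise. I'll present accuracy alongside it, especially as better sensitivity is still uncertain.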